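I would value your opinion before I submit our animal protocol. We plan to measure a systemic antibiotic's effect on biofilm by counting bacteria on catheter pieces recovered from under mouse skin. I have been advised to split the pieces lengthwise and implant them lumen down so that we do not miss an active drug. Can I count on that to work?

No, but it is worth testing. Vancomycin can reduce S. aureus on split pieces despite failing on intact ones, yet splitting has not been shown to cause that difference, and results vary between runs even with split pieces. Write in a repeated pilot with vehicle, test drug and reference drug groups. Give every mouse both forms, splitting before inoculation and placing those pieces lumen down. Compare each form with its own vehicle counts. If neither responds, check dose, susceptibility and biofilm tolerance. Keep intact pieces if the responses are similar, and use split ones if they respond clearly better.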